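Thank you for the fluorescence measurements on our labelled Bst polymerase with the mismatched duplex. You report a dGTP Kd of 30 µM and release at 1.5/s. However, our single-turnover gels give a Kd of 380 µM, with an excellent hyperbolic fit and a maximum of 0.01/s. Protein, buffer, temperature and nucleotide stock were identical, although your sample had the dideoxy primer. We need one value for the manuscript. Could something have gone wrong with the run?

A faulty run is possible, but both numbers may be right. Release at 1.5/s is 150 times faster than incorporation, so binding should equilibrate, yet even an excellent hyperbola does not prove that its midpoint is a Kd. A second, weakly bound dGTP might speed chemistry, so rates keep rising after the active site fills. That mechanism is tentative, so rule out the dideoxy primer first. The 3′-OH helps organize the active site and catalytic metal, so removing it can change nucleotide binding and closing.

The quickest test is to repeat the fluorescence titration by stopped-flow with your extendable primer. Incorporation has a half-life of at least 70 seconds, so the first few seconds report binding with little extension. I would cover 10 µM to 2 mM dGTP at constant free magnesium, with the dideoxy sample alongside. A shift to about 380 µM would identify the primer as the cause.

Another candidate is a trace of correct nucleotide in the dGTP. Even with a shared stock, it could bind persistently to the dideoxy complex yet be consumed in your assay. Look for a small early product burst, and try a fresh, high-purity lot. If the gap persists, fit the raw fluorescence and gel data together, with and without the second dGTP, and check that the added constants are constrained. The label may also be reporting a separate site or enzyme population.

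For the manuscript, report 380 µM as the single-turnover Km and 30 µM as the net Kd of the dideoxy complex. If you need one affinity, use 30 µM and state the primer.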